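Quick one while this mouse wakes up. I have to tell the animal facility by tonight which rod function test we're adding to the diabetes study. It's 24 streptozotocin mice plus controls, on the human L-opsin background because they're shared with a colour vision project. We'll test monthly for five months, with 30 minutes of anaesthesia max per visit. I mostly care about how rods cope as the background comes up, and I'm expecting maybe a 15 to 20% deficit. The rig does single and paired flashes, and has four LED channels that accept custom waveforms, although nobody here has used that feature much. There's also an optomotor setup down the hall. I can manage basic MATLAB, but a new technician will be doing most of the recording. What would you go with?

I'd go with a dim-flash ERG on a series of rising backgrounds. It measures rod adaptation directly, gives large signals and is easy for a new technician to repeat.

- Dark-adapt overnight, dilate and keep the mouse at 37 °C. Set up under infrared if possible, since L-opsin cones are more sensitive to red light.
- Record blue or green flashes in darkness at about 0.001, 0.01 and 0.1 scotopic cd·s/m².
- Step through four backgrounds from about 0.01 to 10 scotopic cd/m², allowing two minutes to adapt and one to record. Strengthen the flashes as needed.
- On the brighter two, repeat the probe shortly after a rod-saturating flash, before rods recover, and subtract that cone response.

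That should take about 25 minutes with setup. Make the background that halves b-wave sensitivity your main endpoint, with dark-adapted amplitude alongside. With 20% variation between mice, 24 per group detects roughly a 16% difference, so get baselines before streptozotocin if you can. Measure glucose before anaesthesia, since xylazine raises it, and check for cataracts each visit.

Rod-isolating flicker needs spectral calibration and validation first, and at brighter backgrounds it can give an inverted, cone-like response that doesn't belong on a rod curve. That may not hold in every lab, so check its phase against cone-isolating flicker if you add it. Optomotor testing avoids anaesthesia, but loses rod specificity as the light rises.

For tonight, write "dark- and light-adapted full-field ERG, monthly, up to 30 minutes", which leaves room for flicker later.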